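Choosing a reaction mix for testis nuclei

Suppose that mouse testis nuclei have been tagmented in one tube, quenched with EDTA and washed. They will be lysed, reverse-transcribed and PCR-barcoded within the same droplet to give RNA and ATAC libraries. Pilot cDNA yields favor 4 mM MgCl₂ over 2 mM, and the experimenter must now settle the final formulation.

Add two protective reagents before encapsulation: 1 µM decoy duplex that the primers cannot amplify, and 0.5 µM 3′-blocked oligonucleotide complementary to the Tn5 adapter, both final in the droplet. Keep MgCl₂ at 4 mM. Without protection, this much magnesium lowers the ATAC fraction of reads in peaks, probably because Tn5 and free adapters outlast the washes and generate background. The additives bring that fraction back near its 2 mM level without sacrificing RNA. Since the mechanism remains unproven, verify both readouts at equal depth against unsupplemented 2 and 4 mM reactions.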